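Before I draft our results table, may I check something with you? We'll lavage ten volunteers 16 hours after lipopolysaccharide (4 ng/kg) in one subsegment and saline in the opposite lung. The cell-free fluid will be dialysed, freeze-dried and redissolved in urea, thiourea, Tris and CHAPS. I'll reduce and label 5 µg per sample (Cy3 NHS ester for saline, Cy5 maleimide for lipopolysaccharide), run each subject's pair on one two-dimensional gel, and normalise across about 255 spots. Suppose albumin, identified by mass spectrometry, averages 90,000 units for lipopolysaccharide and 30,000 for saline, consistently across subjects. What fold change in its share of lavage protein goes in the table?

The arithmetic gives 90,000 divided by 30,000, or threefold, but that is a change in share only if both channels respond to albumin in the same way relative to other proteins. Here they use different chemistries. The Cy3 NHS ester labels amines, mainly lysines, while the Cy5 maleimide labels the cysteine thiols exposed by reduction. Each chemistry is tied to one treatment.

Normalising across 255 spots removes an overall difference in dye brightness or labelling yield, but it cannot remove differences that depend on each protein's composition. Albumin is unusually rich in cysteine, with 35 among 585 residues, or 6%, against roughly 2% in a typical protein. Its lysine content, about 10% against roughly 6%, is less exceptional. As a rough estimate, albumin could therefore appear about twice as prominent in the maleimide channel even with identical samples. The actual factor depends on labelling extent, quenching, the other proteins present and how much albumin itself weighs in the normalisation. It is nonetheless comparable to the whole observed effect and points in the same direction.

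Consistency across ten subjects offers no protection, since every gel carries the same bias, and mass spectrometry confirms only the spot's identity. Lipopolysaccharide can cause real albumin leakage, but other plasma proteins enter too. With equal protein loaded, a rise in albumin concentration need not produce much rise in its share.

No fold change in share can go in the table from these data, and threefold is probably an overestimate. The samples should be labelled with matched Cy3 and Cy5 dyes of one chemistry, with dyes swapped between treatments and ideally a pooled internal standard. For albumin alone, an immunoassay divided by total protein in each lavage would supply the paired ratio. Labelling one sample with both current reagents would show the size of the bias.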